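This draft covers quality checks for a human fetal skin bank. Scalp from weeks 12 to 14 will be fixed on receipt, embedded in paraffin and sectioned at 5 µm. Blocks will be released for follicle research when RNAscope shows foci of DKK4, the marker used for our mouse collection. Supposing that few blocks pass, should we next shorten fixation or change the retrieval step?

**Comments:** An acceptance test needs a signal that good specimens reliably contain, and this one has been established only in a different species. Markers don't always travel with the structures they label, even when the underlying signalling is conserved. A normal absence then looks like damage. In your bank, sound blocks would fail, and the processing would take the blame.

DKK4 is essentially undetectable in situ in uncultured human fetal skin, however well mouse placodes stain. Why is unknown, but sequencing also finds the transcript very scarce, so neither adjustment is likely to help. Revise the procedure instead.

1. Release blocks on EDAR, FGF20 or SHH staining, which demonstrates both placodes and preserved RNA.
2. Prepare a control block from fresh human skin cultured on filters at 37°C for about 20 hours, in DMEM with 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2. Prepare a vehicle block too.
3. Check that DKK4 is weak with vehicle and clearly increased by stimulation. If both are blank, examine the probe and treatment.
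4. Once the probe passes, list DKK4 as below detection in blank, EDAR-positive blocks, and keep them.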